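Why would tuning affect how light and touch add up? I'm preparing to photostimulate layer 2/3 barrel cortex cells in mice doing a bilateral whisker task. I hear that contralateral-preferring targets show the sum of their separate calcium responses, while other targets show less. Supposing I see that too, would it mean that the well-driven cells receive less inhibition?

No, that wouldn't follow. Contralateral-preferring targets do average the complete sum, and untuned and ipsilateral-preferring ones land roughly 0.1 ΔF/F under it. Target suppression grows with the network's whisker response, making touch-recruited inhibition a likely explanation, but an unproven one. Well-driven cells could be inhibited just as much, with supralinear excitation hiding the loss.

You can predict without settling the mechanism. In an interleaved pilot, calculate light-only plus whisker-only minus combined for each class. If the pattern appears, leave well-driven targets uncorrected, and discount the other targets and untargeted whisker-responsive neighbours.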